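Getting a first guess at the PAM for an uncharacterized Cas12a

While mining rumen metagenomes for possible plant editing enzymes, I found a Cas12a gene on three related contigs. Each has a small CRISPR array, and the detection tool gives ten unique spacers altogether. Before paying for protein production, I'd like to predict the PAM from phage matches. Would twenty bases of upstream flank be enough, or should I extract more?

Ten is plenty, provided the spacers start in the right place. With so few repeat copies, a detection tool may count the edge of the repeat as spacer. Cas12a's PAM sits just 5′ of the protospacer, so surplus bases on that side put it inside your alignment, and even a hundred upstream bases would miss it. About three quarters of the surplus bases will also mismatch, costing you real hits.

Orient the arrays using a characterized Cas12a repeat. View your ten spacers together, justified first at one end and then at the other. If nearly all share several consecutive terminal bases, reassign that stretch to the neighboring repeat, stopping where diversity begins. A single shared position isn't enough. Verify that the restored internal repeats agree with one another and resemble the reference. Nobody can promise that your tool made this mistake, since its frequency is poorly known, but this inspection will show you.

Then search phages, discard matches to arrays, filter on full-length mismatches, and plot the nonredundant flanks. Look for agreement among several spacers, and confirm the prediction experimentally before relying on it.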